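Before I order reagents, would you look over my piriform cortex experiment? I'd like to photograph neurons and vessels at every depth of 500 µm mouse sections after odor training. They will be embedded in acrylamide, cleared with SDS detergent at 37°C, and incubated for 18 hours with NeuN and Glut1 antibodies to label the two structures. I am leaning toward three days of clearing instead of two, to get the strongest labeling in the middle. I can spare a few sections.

Start with two days. In mouse cortex processed this way, a third day makes both stains shallower.

Other labs' results are mixed, so use your spares to check. Clear matched sections for one, two and three days, wash equally, stain for 18 hours, and image right through at identical settings. Compare background-subtracted brightness along with the depth where it drops to half its peak, because weak binding can masquerade as deep penetration. Use three days only if it is no worse. Otherwise, choose the best shorter time that lets you see the middle.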